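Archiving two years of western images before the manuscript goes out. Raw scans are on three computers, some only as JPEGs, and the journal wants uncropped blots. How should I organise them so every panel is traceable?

Copy everything from all three computers into one backed-up location and make it read-only, keeping the original filenames. Then give each blot an ID and a folder holding its exposures, ladder image and lane key.

Work backwards from the manuscript with a spreadsheet, one row per panel, recording blot ID, source file, date, notebook page, antibody, adjustments and any replicates quantified. Use it to build the journal's PDF of uncropped blots, with markers labelled and cropped regions boxed.

For the JPEGs, check the imager's computer for native files first. If none survive, keep the JPEGs untouched and tell the journal, since converting to TIFF restores nothing. Repeat any key blot with no uncropped source.

Before submitting, have a colleague trace each panel back, watching for accidentally reused loading controls.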